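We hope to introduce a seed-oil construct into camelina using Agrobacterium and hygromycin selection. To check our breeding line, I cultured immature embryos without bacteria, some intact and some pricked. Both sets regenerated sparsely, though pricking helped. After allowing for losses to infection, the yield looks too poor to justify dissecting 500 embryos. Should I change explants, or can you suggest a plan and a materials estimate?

Do not abandon the embryos until you have tested pricking followed by real inoculation, without selection. Your deduction for infection may point the wrong way. Inoculated, pricked camelina embryos can make two to three times as many shoots as those only pricked, even when inoculation by itself changes nothing. The evidence is narrow, and media or handling could be responsible, so check it in your line.

1. Collect mid-walking-stick embryos, 1.2–1.6 mm long, at 12–14 days after pollination. Pre-culture for three days.
2. Set up at least three dishes of 20 for pricking plus inoculation, your priority. Match these with untreated, pricked-only, inoculated-only and pricked, mock-inoculated groups.
3. Just before inoculating, make three to five punctures in the hypocotyl with a 0.3 mm needle.
4. Submerge the embryos in bacteria at OD600 0.3–0.6 with 150 µM acetosyringone, omitting only the bacteria for the mock. Hold a 450 mbar vacuum for three minutes, vent slowly, leave for twelve minutes, and blot.
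5. Co-cultivate in the dark at 21°C for 48 hours.
6. Move through initiation, elongation and rooting media for four, two and four weeks respectively. Every group gets 150 mg/L Timentin and no hygromycin.
7. Score each dish for adventitious shoots per starting embryo, and compare the gain from inoculation with and without pricking.

Unselected demand is 500 times the combined treatment's yield. Provisionally allow about 1,500 shoots, and recount at elongation before making rooting medium.

Do not carry that boost into your selected run. There, use hygromycin at 50 mg/L for two weeks, 25 mg/L for two more, and then none. Budget for roughly one PCR-positive plant per seven embryos, and test every regenerant, since most will be negative.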